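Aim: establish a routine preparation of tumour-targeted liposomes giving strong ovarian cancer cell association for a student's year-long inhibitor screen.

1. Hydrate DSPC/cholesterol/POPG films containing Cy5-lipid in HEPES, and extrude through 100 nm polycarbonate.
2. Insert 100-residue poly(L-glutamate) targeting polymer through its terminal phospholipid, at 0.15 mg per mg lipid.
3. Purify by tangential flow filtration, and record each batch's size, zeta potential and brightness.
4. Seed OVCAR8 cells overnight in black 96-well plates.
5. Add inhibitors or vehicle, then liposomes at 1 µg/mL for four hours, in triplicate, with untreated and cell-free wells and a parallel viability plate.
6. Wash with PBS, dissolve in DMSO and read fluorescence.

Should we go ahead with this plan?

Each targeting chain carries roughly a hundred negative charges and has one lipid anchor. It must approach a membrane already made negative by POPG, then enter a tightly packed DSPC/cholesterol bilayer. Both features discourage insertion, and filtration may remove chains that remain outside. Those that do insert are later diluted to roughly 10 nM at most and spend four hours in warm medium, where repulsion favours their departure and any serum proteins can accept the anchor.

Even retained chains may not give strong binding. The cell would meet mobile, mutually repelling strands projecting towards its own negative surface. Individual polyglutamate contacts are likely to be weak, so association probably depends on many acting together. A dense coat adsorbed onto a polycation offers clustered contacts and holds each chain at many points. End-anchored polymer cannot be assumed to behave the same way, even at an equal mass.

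Could successful insertion actually be worse than having no polymer? Losing the chains would merely leave bare liposomes, which already associate with cells. Keeping them could take that association away. At roughly 15 kDa per chain, 0.15 mg per mg lipid puts the anchors about 6 to 7 nm apart, while each chain is over 30 nm long when stretched. Repelled by the membrane and by each other, the chains can span those gaps and form a hydrated brush that hinders cell contact, much as polyethylene glycol does. The larger risk is therefore that the targeting polymer becomes a shield, leaving a signal well below that of bare liposomes and little range in which to detect inhibition.

The planned checks would not identify this. Size, brightness and a negative zeta potential could all look normal, and the control wells and viability plate address only background and toxicity.

I would not go ahead as written. Replace step 2 by adsorbing poly(L-arginine) onto the anionic liposomes, followed by unmodified poly(L-glutamate), so that the chains lie along the surface. Because coating effects depend on the cells, compare this preparation with bare liposomes on OVCAR8 at 1 µg/mL for four hours, and require a severalfold, brightness-corrected gain before screening.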